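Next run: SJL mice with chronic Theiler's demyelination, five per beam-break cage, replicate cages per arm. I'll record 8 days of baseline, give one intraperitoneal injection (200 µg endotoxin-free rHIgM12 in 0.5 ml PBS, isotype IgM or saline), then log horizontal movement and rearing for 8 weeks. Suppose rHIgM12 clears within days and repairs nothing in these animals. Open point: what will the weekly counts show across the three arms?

Let's imagine we finish with the rHIgM12 cages apparently more active, although nothing was repaired and both control arms behaved. The beams only register movement, so we would need something peculiar to that arm that keeps mice moving.

One candidate is that the antibody irritates them and makes them restless. Saline covers the needle and the volume, and the isotype covers the load of foreign IgM, but neither covers an effect of this antibody's own binding. How large would that have to be? To pass for recovery, it would need to raise activity for weeks after a single dose that has gone within days. The preparation is endotoxin-free, and abdominal discomfort or inflammation usually makes mice move and rear less. Even a day of counts raised by 20% would add only about 3% to that week's total, and nothing to later weeks. An immune response to human IgM could outlast the dose, but it would have little antigen left to act on and should arise in the isotype arm too.

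The other candidate is the cage itself. Five mice contribute to one count, so a fight or one badly affected animal can shift it. That could make an individual cage wander, but it has no reason to favour rHIgM12, and our baseline and replicate cages let us distinguish it from a consistent change across an arm.

We should therefore expect the three arms to track one another, within cage-to-cage variation, in both horizontal movement and rearing. There may be a brief disturbance after injection, most likely a dip. After that, counts relative to each cage's baseline should stay roughly level or drift down together with habituation and advancing disease, with no sustained advantage for rHIgM12 over the eight weeks.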